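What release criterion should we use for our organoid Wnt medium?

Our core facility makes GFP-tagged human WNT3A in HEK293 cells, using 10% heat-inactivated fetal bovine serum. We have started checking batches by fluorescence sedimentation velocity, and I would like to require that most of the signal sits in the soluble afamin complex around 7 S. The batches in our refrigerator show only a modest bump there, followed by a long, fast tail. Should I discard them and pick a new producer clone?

Keep the batches for now, and look at your serum before your clone. Inactivation at 56 °C reduces its ability to form the Wnt3a–afamin complex, probably by damaging afamin. A small 7 S peak with mostly larger material is the expected outcome, and a new clone would face the same shortage.

Grow your present cells with three supplements: unheated serum, the same lot heated beforehand, and that heated serum with purified afamin. Spin the harvests without concentrating them or adding detergent, and compare each region's fraction of the total area. Recovery at 7 S with the first and third supplements implicates heating. Use either if you need carrier-bound Wnt.

Drop the majority rule too. Large assemblies make up around half the signal even with good afamin, so you could reject perfectly normal batches. They appear to retain activity, and Wnt-binding proteins such as sFRP2 can dissociate them. Base release on reporter activity, and compare it per unit of background-subtracted GFP fluorescence.

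These expectations come mainly from tagged mouse Wnt3a in L cells, so let your three cultures establish whether they hold for the human protein.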